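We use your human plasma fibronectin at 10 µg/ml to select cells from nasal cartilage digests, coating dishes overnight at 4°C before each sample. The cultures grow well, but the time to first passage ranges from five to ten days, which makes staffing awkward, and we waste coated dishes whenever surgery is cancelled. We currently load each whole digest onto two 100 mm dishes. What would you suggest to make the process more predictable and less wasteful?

I would seed a fixed number of viable cells per dish and coat only once the tissue has arrived. Biopsies vary widely in yield, so loading whole digests probably explains much of your spread.

Strain and count each digest, then adjust the number or size of dishes. Use the density from your better preparations if you have counts, or compare 1,000, 2,000 and 4,000 attached cells/cm² (a 100 mm dish is about 55 cm²). About half of human septal cells can attach, so start by loading twice that. Attachment varies between labs and donors, so check yours by microscope counts after washing. Keep the digestion time, adhesion period (usually 20 minutes), washes and serum lot constant. Donors will still differ by a few days, but checking the dishes on day four should let you book the passage ahead.

Coating at 10 µg/ml for one to two hours at 37°C is generally sufficient and fits within the digestion. Compare it with your overnight coating on one split sample before switching. Alternatively, keep unused dishes sealed and sterile under PBS at 4°C for the next operation, ideally within a week or two. Single-use fibronectin aliquots also cut waste, but avoid vortexing them. If you only need cells to make cartilage, unsorted digest may do as well without any coating, but compare growth and matrix production across a few donors first.

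If you need fixed working days, cryopreserve the digests and thaw them on a schedule, first checking that attachment and colony yield hold up. For a passage that merely falls on a weekend, going a day early is better than letting colonies become crowded.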